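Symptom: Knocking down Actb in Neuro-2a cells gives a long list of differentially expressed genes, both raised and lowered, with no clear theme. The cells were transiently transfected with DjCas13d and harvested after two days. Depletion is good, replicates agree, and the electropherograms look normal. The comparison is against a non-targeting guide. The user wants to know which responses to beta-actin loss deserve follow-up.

Likely cause: Actb is highly abundant, so it activates a large amount of Cas13d, which then cleaves other transcripts. DjCas13d can shift hundreds of genes this way without visibly harming rRNA. The non-targeting guide never triggers this activity, and agreement among replicates shows only that it is reproducible.

Check: Look for a drop in DjCas13d transcripts in the targeted libraries. Also co-transfect an untargeted fluorescent reporter and read it at 24 to 48 hours. Divide the Actb-guide signal by the non-targeting signal, separately for each enzyme you try. A reproducible value below one supports the diagnosis, but a normal value does not exclude it. Experience varies between laboratories, so run this in your own cells.

Fix: Repeat with hfCas13d, using the same spacer and its own non-targeting control. Expect broadly similar depletion and far fewer changed genes. If depletion falls short, test new guides. Do not simply dilute DjCas13d, which can distort expression even at weak knockdown. At comparable depletion, distrust hits found only with DjCas13d, and validate the remaining priorities without Cas13.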